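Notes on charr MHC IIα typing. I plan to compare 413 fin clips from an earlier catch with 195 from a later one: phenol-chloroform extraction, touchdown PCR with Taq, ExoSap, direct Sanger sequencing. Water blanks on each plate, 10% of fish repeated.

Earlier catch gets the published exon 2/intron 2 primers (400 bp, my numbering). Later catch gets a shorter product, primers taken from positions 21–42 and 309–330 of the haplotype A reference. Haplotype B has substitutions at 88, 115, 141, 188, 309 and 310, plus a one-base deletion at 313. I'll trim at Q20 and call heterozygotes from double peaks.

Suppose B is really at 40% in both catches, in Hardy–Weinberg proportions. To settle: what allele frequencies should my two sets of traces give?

Calling heterozygotes from double peaks relies on both alleles amplifying about equally, so the first thing to check is where your variants fall relative to the primers. Your new forward site, 21–42, is clear. The reverse primer covers 309–330 and extends towards lower numbers, which puts its 3′ end at 309. Haplotype B therefore mismatches its last two bases, with a deletion just a few bases further in. Taq extends such an end very poorly and cannot proofread it away. B only needs to fall to roughly a tenth or a fifth of the product to disappear into the trace background, and the disadvantage here should be far greater, especially with touchdown cycling favouring the perfect match.

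Among the 195 later fish, you would expect about 70 AA, 94 AB and 31 BB. The AB fish will read as clean AA, and the BB fish will mostly fail, although some might yield weak product without competition from A. Blanks will be clean and repeats will agree, so neither will expose the error.

Direct sequencing also relies on the alleles staying in register. In the earlier catch, the deletion will scramble heterozygous forward reads beyond 313, but the four diagnostic sites at 88–188 come before that. Reverse reads will be out of register across those sites, so call from forward traces and check that Q20 trimming doesn't discard true double peaks. That is manageable and need not bias the frequency.

Assuming the published primers match both haplotypes, the earlier catch should give about 60% A and 40% B. The later catch should give nearly 100% A among roughly 164 readable fish, with about 16% failures, falsely suggesting that B has vanished. Use the published primers for both catches, or move the reverse primer to a conserved site and validate it on known AB and BB fish.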